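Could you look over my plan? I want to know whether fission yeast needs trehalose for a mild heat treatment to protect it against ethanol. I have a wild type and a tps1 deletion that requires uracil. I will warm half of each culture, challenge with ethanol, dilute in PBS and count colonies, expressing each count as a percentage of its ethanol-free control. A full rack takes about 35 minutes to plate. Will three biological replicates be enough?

Check your diluent before deciding on replicates. Trehalose-deficient *Candida albicans* can die in PBS within 20 minutes, apparently from hypoosmotic shock. Your mutant may be similarly fragile, although that needs testing.

Your ethanol-free control does not necessarily remove such a loss. If d is the fraction that survives dilution, measured survival equals true survival × d(ethanol) / d(no ethanol). Ethanol injury or warming could change that ratio, creating or hiding protection equally in every replicate.

1. Obtain a prototrophic deletion and a control with matched markers. The uracil requirement matters because trehalose is made from UDP-glucose.
2. Dilute each strain in parallel into PBS, fresh growth medium and 1 M sorbitol. Wait your full 35 minutes, plate, and divide each count by the count from medium.
3. Repeat this with warmed cells, ethanol-treated cells and cells given both treatments. This is the most important check, because recovery that varies with treatment distorts the very comparison you want.
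4. Unless it gives poor recovery, use sterile 1 M sorbitol for all dilutions and washes of both strains. Keep PBS only if recovery is unaffected throughout.
5. Titrate ethanol for each strain so that survival has room to rise or fall. Within a strain, give warmed and unwarmed cells the same dose.
6. Starting at 10⁷ cells/ml, make four transfers of 100 µl into 900 µl and promptly spread 100 µl, which should give about 100 colonies. Plate earlier tubes too for challenged samples.
7. Measure trehalose before and after ethanol, since accumulation may appear only during the challenge.

There is no established correction factor to borrow. If you already have PBS counts suggesting that trehalose is unnecessary, repeat them in the validated diluent before drawing that conclusion.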